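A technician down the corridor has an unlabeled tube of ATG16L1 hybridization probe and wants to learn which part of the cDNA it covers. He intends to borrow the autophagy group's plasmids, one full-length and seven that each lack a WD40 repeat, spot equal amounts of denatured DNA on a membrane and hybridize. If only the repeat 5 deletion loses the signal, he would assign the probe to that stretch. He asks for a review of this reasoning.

The reasoning is sound. These deletions cause trouble when expressed as protein to map autophagy. In reconstituted human knockout cells, one missing repeat essentially abolishes canonical LC3 lipidation although a missing domain permits it, a result on which labs differ.

Here the membrane carries only DNA. Signal depends on base pairing, so protein folding, partner binding and expression level play no part. He should hybridize the eight spots as planned and, if that one spot is blank, label the tube as covering the region encoding repeat 5.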